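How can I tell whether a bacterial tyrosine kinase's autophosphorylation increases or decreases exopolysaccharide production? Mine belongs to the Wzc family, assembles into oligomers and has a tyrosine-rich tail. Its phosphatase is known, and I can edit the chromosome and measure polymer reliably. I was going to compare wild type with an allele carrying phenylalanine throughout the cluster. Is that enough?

No, because that allele can mimic phosphorylation. If tail hydroxyls help join subunits, removing them can loosen the oligomer just as phosphorylating them does.

Keep the tyrosines. Mutate the Walker A lysine to alanine, separately delete the phosphatase, and then combine the changes. Phosphorylation is inhibitory if the first strain outproduces wild type and the second underproduces, and stimulatory if they swap. A double mutant resembling the first supports the phosphatase acting through this kinase. Verify protein levels and phosphotyrosine, and remember that other kinase targets could contribute.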